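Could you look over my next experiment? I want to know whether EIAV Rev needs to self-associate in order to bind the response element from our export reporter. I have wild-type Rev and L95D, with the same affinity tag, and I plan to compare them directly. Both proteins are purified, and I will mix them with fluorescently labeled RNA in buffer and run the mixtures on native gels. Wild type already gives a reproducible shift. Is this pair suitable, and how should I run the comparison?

Rev must reach the nucleus to export RNA, and L95D disrupts nuclear localization as well as self-association. In cells, it therefore fails even on transcripts that tolerate poor multimerization, and an export test calls for L95D with a C-terminal SV40 nuclear localization signal, or for E109K. You are mixing purified protein directly with RNA, so there is no nucleus to reach. Go ahead with the pair you have.

1. Check the purity and concentration of both preparations, and spin out aggregates. Make sure neither carries much contaminating nucleic acid, which could compete with your probe.

2. Confirm that L95D self-associates less than wild type under your binding conditions, for example by crosslinking at matched concentrations. Your interpretation depends on that difference.

3. Fold one batch of labeled RNA and use it for both proteins. Keep its concentration well below the protein concentration that gives half-maximal binding, if the signal allows.

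4. Titrate each protein from zero to saturation in identical buffer. Check that a longer incubation leaves the result unchanged.

5. Test specificity with unlabeled competitors. The response element should compete more effectively than an unrelated RNA of similar size.

6. Calculate the fraction bound as shifted signal divided by the sum of shifted and free signal. Count all shifted bands, since the mutant may form fewer large complexes while still binding well. Compare half-maximal binding concentrations across independent titrations.

If L95D binds specifically and about as well as wild type, normal self-association is unnecessary for binding under these conditions, though that does not prove that a monomer binds. If it binds more weakly, check its folding before blaming lost self-association. Report the outcome as a statement about binding to this RNA, since a gel shift does not measure export.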